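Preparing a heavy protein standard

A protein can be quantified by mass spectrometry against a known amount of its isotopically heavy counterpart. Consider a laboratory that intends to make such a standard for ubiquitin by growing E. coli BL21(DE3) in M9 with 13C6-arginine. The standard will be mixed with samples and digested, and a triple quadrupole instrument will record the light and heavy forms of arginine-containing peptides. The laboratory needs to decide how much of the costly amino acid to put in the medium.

The medium should contain 80–120 mg/L to begin with. It is tempting to use a quarter as much and accept a proportionally smaller heavy peak, but incorporation does not follow the dose in that way. For ubiquitin in this strain and medium, it remains low up to roughly 40 mg/L and then increases sharply. This is a property of the culture, so it affects a mass spectrometry standard just as it does an NMR sample. A poorly labeled standard also adds light peptide to the very channel used for the analyte.

Because laboratories differ in the results they obtain, preparation begins on a small scale.

1. Set up cultures for 0, 40, 80 and 120 mg/L of labeled arginine, in duplicate if the budget permits. Multiply these masses by 1.2 when weighing the hydrochloride.
2. Add the arginine at an OD600 near 0.6. Induce with 1 mM IPTG after 30 minutes, and harvest three hours later. This schedule works, although it has not been shown to be the best.
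3. Digest the ubiquitin and measure peptides containing one arginine. The heavy form is 6 Da above the light form, whose position and background are given by the zero-dose culture.
4. Calculate the labeled fraction as f = H/(H + L), where H and L are the heavy and light peak areas.
5. Prepare the batch at the lowest dose that meets the assay's needs, and measure its own f.

Even a good batch will be incompletely labeled. Its heavy concentration is f times its total concentration, and it contributes H × (1 − f)/f to each light peak, which must be subtracted. If 120 mg/L leaves too much light material, the options to try are more label, split feeding or an arginine auxotroph.

When funds are tight, first reduce the culture volume and keep the concentration high.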